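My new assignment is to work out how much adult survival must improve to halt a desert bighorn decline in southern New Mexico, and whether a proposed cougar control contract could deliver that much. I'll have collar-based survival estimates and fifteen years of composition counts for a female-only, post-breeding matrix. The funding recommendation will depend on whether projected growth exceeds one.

Ordinarily I'd give adult females the recorded lambs per ewe, but that loses lambs if the ewe column includes nonbreeders. I would then exaggerate the survival gain needed and might reject a useful contract. Surveys of these sheep often show next to no yearlings, even with 50 or more ewes. My best guess is that both sexes get logged as ewes, though real scarcity, missed animals and males logged as rams are possible.

First I'll calculate expected yearlings per sex as half the prior year's lambs times reasonable survival, adjusted for coverage, and set that beside the records.

If the records run consistently low, I'll define R as lambs over the sum of ewes and male, female and unclassified yearlings. Swaps between those columns then won't matter. Adding the recorded yearlings should trim the mean ratio by a tenth or so at most, and the method will hardly change anything if yearlings are truly sparse.

What matters more is who receives the rate. Adult females get R and yearling females get 2R, each then multiplied by 0.5 for daughters. Yearlings rarely give birth, so this is just accounting for both sexes in the denominator.

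Next I'll check the sums before halving. An imaginary herd of 84 ewes, eight yearlings per sex and 25 lambs has R = 0.25. Adults yield 21 lambs, adding yearling females once yields 23, and doubling them yields 25. That exactness depends on balanced yearling sexes and on my model sharing the survey's yearling proportion.

I'll also look for yearling males in flight photographs. If many fall outside the denominator, doubling would flatter the contract. I'd try 1 + m instead, where m is yearling males per yearling female in the denominator, though how well that works in practice is uncertain.

Balanced sums can't tell me whether pooling predicts growth better, which has yet to be shown, so I'll project from the early years and compare with later abundance. If yearlings meet expectations, I'll keep the usual ratio. If they stay short, I'll judge the contract with the pooled model, starting at 2R.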